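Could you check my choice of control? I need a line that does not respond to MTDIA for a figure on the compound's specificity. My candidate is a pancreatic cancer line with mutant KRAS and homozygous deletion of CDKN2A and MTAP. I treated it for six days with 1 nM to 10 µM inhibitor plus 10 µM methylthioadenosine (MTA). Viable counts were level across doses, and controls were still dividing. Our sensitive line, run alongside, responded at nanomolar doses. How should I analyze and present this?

Most people would normalize the day-6 counts, confirm that the positive control worked and accept the flat line as their negative control. That is the right course here.

A flat curve at six days can mislead when cells express MTAP. Such cells may buffer inhibition for a while, possibly by making more enzyme, and then prove highly sensitive. They need about 12 days with added MTA before anyone calls them nonresponsive. Your candidate, however, has lost both copies of MTAP. It has no enzyme to inhibit or increase, so a longer exposure has no delayed effect on that target to reveal.

You can finish with the data you have.

1. Check your authentication records to make sure the stock matches the stated genotype, as you would for any figure.
2. For each line and replicate, divide the viable count at each dose by the count with 10 µM MTA alone. Using this denominator separates the inhibitor's effect from any effect of the supplement.
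3. Plot those ratios against log dose, showing the variation among independent experiments.
4. Fit the sensitive line's curve and read its absolute IC50 where the ratio equals 0.5.
5. Report the pancreatic line's IC50 as not reached at 10 µM. Do not extrapolate a value from a flat curve.
6. State the six-day duration, the MTA concentration and each line's MTAP status in the legend, and label the pancreatic line as a control lacking the target.

The figure will support the statement that MTDIA did not measurably slow these MTAP-deleted cells under conditions that inhibited your sensitive line. That is consistent with action through MTAP, although two unrelated lines also differ in other ways. You do not need to extend the assay to make that statement.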